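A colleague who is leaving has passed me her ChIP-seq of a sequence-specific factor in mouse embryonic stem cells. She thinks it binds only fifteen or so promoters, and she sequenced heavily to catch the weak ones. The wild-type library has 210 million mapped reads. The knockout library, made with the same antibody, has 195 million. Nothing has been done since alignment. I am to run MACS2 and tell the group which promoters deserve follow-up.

A very deep ChIP with only a handful of sites makes me check the control's depth first. When the ChIP is roughly ten or more times deeper, MACS2's internal scaling can lose real peaks, and it pays to call random subsets near the control's depth and check them by irreproducible discovery rate analysis. Here the ratio is 210/195, or about 1.08. There is almost nothing to scale, and the ChIP already sits at the control's depth. Cutting it down would only risk the weak sites she paid to see. I'll do the ordinary analysis on both complete libraries.

1. I'll apply the same mapping quality filter to both files and look at their duplication rates.

2. I'll estimate fragment length, L, by strand cross-correlation and note the relative strand correlation. A normalized strand coefficient below 1.05, or less than 1% of reads in peaks, would be unsurprising for a factor with so few targets and no reason to discard the data.

3. I'll run `macs2 callpeak -t wt.bam -c ko.bam -g mm -q 0.05 --nomodel --extsize L -n factor`, leaving scaling and duplicate handling at their defaults. I'm supplying L because there may be too few real peaks for MACS2 to build a good fragment model.

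4. I'll remove peaks in blacklisted regions, rank the remainder by q-value, and annotate them with nearby transcription start sites.

5. I'll view each peak with the two tracks normalized to the same scale. A convincing site should be clear in the wild type and absent from the knockout. I'll also look around related genes and list separately anything suggestive that wasn't called.

6. I'll ask for confirmation from an independent culture, either by another ChIP-seq or by ChIP-qPCR against the knockout, because one library can't reveal all its own artifacts.

The group will get the ranked promoter table from that single full-depth call, with a browser image for each site.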